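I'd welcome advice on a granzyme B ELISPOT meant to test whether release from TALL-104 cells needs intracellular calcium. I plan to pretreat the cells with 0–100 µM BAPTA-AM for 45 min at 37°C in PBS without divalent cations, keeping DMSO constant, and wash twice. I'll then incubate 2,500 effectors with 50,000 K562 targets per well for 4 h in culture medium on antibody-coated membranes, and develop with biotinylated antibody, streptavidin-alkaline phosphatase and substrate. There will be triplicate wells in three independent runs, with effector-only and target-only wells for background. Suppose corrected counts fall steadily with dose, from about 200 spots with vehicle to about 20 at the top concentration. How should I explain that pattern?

Granzyme B ELISPOT was developed for cytotoxic T cells and NK cells, and it relies on effectors that store the enzyme, release little at rest and degranulate promptly on meeting a target. IL-2-maintained TALL-104 cells fit well. They carry preformed granules and recognise K562 without MHC restriction, and your effector-only wells will reveal spontaneous release. BAPTA-AM loading relies on cytoplasmic esterases to trap the chelator, which lymphocytes also have. Washing largely spares the targets and detection reagents, while the culture medium restores extracellular calcium.

The main alternative is that loading kills the effectors. Ester hydrolysis releases formaldehyde, and 100 µM is a high dose. However, death alone would have to remove about 90% of the cells before they degranulate, which mostly happens within the first hour or two of contact. Some loss at the top dose is plausible, but killing that fast and extensive is unlikely after a 45-minute load. The vehicle cells also experience the same PBS and DMSO. A dye-exclusion count after washing and at four hours would put a number on any loss.

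BAPTA could also act before granule fusion, by weakening adhesion or disturbing the cytoskeleton, particularly at high doses. That limits which step you can name, but it hardly displaces calcium buffering as the explanation. Lytic granule exocytosis depends strongly on a sustained calcium rise, and inhibition that begins at lower doses is what buffering that rise should produce.

I would explain the pattern as dose-dependent inhibition of target-triggered granzyme B release through chelation of intracellular calcium. The fraction of plated effectors releasing a detectable amount falls from about 8% to 0.8%, as more cells fail to reach the calcium level needed for secretion. This supports a requirement for intracellular calcium, although it does not distinguish release from stores from influx across the plasma membrane, since BAPTA buffers both.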